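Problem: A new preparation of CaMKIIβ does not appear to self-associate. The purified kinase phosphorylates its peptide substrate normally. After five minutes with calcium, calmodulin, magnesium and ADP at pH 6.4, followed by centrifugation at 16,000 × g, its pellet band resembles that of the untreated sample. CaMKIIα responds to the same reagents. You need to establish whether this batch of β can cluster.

Likely cause: The spin is too gentle. Induced β clusters mostly remain suspended at this force, possibly because they are smaller or looser than α clusters. A working α control does not establish that β clusters would be collected.

Remedy: Raise the assay force to 100,000 × g.

1. Remove existing aggregates from the stock at 100,000 × g for 45 min at 4 °C. Gentler clearing can leave material that pellets later.
2. Induce 0.5 µM kinase as before. Make a pH 7.4 control with EGTA, leaving out calcium, calmodulin and ADP.
3. Centrifuge equal volumes at 100,000 × g for 30 min at 4 °C.
4. Measure pellet (P) and supernatant (S). Record P/(P + S) for each condition and the induced-to-control ratio.

An increase over the control indicates clustering, although β usually responds less than α. Some background from free holoenzymes is acceptable. If most of the control pellets, recheck the stock and shorten the run, since these settings have not been optimized for every rotor and volume.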